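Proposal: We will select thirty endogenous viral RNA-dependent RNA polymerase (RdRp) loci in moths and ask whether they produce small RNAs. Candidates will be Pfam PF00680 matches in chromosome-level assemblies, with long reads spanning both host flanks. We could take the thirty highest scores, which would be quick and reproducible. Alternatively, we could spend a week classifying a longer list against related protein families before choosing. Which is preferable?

Review: One would normally ask whether the loci really belong to the moth genome, but the spanning reads take care of that.

The first option treats rank under a single model as confidence in a protein's identity. A model's score, however, reflects all the examples that went into it. If some came from another family, that family can rank well too, and nothing in the list reveals it.

The source alignment of PF00680 has contained reverse transcriptase (RT) relatives, as has that of PF05919. Moth genomes are rich in RT-encoding retrotransposons, many of which produce small RNAs. Any that reached your shortlist could give just the signal you hope for, and you would credit it to sequences from RNA viruses. The RT share among top scores is not known, so I would not assume that your best thirty escape.

Take the second option, because strength of match alone cannot establish RNA viral origin. Start the week with a tree of the profile's own source alignment, using members of established function to recognise RdRp and RT groups. If both are there, build a profile from each and calculate the RdRp bit score minus the RT bit score for every candidate. If your release is clean, compare against known RTs anyway. Put withheld examples of both enzymes through the procedure to define a near tie. Then choose up to thirty loci with clearly positive differences, no strong BLAST match to RT, and at least two further supports, such as a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp.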